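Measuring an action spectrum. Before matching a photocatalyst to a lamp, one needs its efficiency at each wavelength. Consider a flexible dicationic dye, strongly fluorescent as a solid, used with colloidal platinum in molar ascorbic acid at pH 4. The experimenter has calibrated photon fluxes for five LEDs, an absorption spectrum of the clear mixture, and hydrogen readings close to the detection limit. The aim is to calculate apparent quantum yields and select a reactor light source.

Dyes of this class become reactive when aggregation restrains their motion, and whether they aggregate can depend more on anion identity than on ionic strength. Molar ascorbate can dissolve even an iodide salt. Efficiencies calculated from the clear mixture would therefore probably describe the inactive form.

First titrate sodium iodide into the dye in the actual donor solution. Choose a concentration at which fluorescence quantum yield has risen and levelled off, and confirm particles by microscopy. For 0.1 mM dye, 25 mM is a reasonable first trial. Iodide pairs with the headgroups and still permits hydrogen evolution on platinum.

Prepare every sample by quick salt addition with the same thermal history. Annealing can lower activity roughly tenfold, which could swamp the wavelength dependence. These figures rest on one dye family, so check them with your own material. A control receiving water instead of salt should remain essentially inactive.

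Now remeasure at each wavelength. The apparent quantum yield, in percent, is 100 × 2 × moles of hydrogen / moles of incident photons.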